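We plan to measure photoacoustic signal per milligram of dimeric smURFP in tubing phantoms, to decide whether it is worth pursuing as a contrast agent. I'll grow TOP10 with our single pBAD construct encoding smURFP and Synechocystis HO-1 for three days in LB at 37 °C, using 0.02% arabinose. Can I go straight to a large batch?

You could reject smURFP as a weak absorber when most of your protein simply lacks biliverdin. Despite HO-1, that much arabinose can leave only a fifth of chains pigmented, against roughly nine tenths at 0.002%. The evidence is sparse, so first purify a small culture at each dose. Compare A642/A280, which reflects pigment per protein, and check how much yield the gentler induction costs. If the ratio rises and you can still make enough to fill the phantoms, grow the large batch at 0.002%.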